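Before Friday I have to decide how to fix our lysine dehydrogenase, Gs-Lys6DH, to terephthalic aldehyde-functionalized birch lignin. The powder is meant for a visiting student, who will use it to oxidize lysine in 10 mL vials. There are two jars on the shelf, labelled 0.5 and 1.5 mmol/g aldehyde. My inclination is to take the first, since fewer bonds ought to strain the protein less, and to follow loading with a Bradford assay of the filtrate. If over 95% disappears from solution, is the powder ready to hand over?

The figure that stands out is 0.5 mmol/g. With this enzyme on this lignin, sparse aldehydes give far less recovered activity than dense ones, with the dense material roughly thirty times better. Nearly all the enzyme binds either way, so my Bradford reading would pass both jars. It would not even demonstrate covalent attachment, because lignin can adsorb most of an enzyme with its aldehydes quenched.

Perhaps the exposed hydrophobic backbone unfolds the protein, or perhaps the two lignins differ in porosity. My choice is the same in both cases. I need the dense jar, and coating it with polyethyleneimine (PEI) should give another two- to threefold. PEI holds the enzyme reversibly, which is acceptable because nobody has asked for a covalent link.

First, I will incubate 0.5 g of the 1.5 mmol/g lignin for 16 h with 5 mL of branched 60 kDa PEI, at 10 mg/mL in 100 mM bicarbonate, pH 10. I will filter it, reduce it for 1 h with 5 mL of sodium borohydride at 1 mg/mL, and wash it.

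Next, I will make up the enzyme at 0.5 mg/mL in 10 mM phosphate, pH 8, keeping a little back to assay. The coated lignin gets 5 mL of this for 1 h at 25 °C, followed by filtering and washing.

Then I will stir a weighed portion of the solid with lysine and NAD+ and follow NADH at 340 nm in filtered samples. Scaling that rate to the whole batch and dividing by the total activity of the free enzyme offered, assayed under the same conditions, gives the recovered activity. I expect only a modest fraction, below what conventional supports give.

The coating goes on the 1.5 mmol/g lignin on Wednesday evening, and the student gets a vial labelled with measured activity per gram.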